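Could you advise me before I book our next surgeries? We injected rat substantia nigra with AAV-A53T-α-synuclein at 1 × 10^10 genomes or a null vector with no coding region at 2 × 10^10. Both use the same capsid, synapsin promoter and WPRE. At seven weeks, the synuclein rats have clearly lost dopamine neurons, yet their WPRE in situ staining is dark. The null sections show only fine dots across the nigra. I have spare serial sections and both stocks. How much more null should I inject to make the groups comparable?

Do not increase it on this evidence. Dots across the nigra are consistent with successful null delivery. Without an open reading frame, RNA probably remains nuclear or is degraded sooner, while synuclein RNA fills the cell. Neither extra null vector nor neuron loss can be counted on to close that gap, and higher null doses can cause gliosis.

Measure spread on your spare sections instead. Set detection against uninjected tissue so that single dots register. Draw a boundary around the territory containing labeled cells at each level, then calculate coverage as the enclosed nigral area divided by total nigral area. Avoid counting positive pixels, which rewards filled cells. Keep pale animals with well-placed labeling, and do not normalize neuron counts to density.

Check both stocks by droplet digital PCR, since qPCR titers can differ from it about twofold. If you need a numerical comparison of delivery, assay nigral vector DNA in rats collected before degeneration.

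The evidence supports a direction but no correction factor, so document both patterns at high magnification with a nuclear counterstain.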